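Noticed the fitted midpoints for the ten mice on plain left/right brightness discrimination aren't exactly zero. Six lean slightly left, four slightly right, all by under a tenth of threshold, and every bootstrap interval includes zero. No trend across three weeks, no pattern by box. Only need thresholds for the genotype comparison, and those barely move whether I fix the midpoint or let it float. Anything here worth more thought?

No, this is what unbiased mice should look like. Fitted midpoints never land exactly on zero, six versus four is an ordinary chance split, and the offsets are tiny, with nothing tying them to time or box. Since the thresholds barely move either way, I've already done the check that matters.

I'll let the midpoint float for all ten, note in the methods that biases were negligible and fixing it at zero gave essentially the same thresholds, and get on with the genotype comparison.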